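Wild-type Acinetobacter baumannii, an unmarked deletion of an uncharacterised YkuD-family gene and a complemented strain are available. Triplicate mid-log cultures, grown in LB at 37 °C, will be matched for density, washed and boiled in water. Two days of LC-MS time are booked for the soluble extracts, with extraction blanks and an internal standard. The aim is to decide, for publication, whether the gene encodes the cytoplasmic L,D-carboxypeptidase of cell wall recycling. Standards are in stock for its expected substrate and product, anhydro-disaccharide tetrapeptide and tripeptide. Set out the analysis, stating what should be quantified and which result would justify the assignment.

The two standards match the reaction as it is usually drawn, but what builds up in a living mutant depends on what else can consume the substrate. NagZ removes GlcNAc from the anhydro-disaccharide and AmpD releases its peptide, and neither needs the terminal D-alanine removed first. Your deletion could therefore lack the carboxypeptidase entirely and still show little change in anhydro-disaccharide tetrapeptide. Measuring only that compound and its product risks a convincing false negative.

Follow the peptide further. Uncleaved, it becomes free tetrapeptide, which Mpl can ligate to UDP-MurNAc. The resulting UDP-MurNAc-tetrapeptide cannot accept D-Ala-D-Ala from MurF, so this is where I would most expect accumulation. It is also made in the cytoplasm, which matters because boiling whole cells mixes in periplasmic fragments.

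The preparation itself needs no change. Mid-log cells are actively recycling, hot water recovers these polar compounds, and density matching, blanks and the internal standard cover loading and background. Complementation addresses polarity and secondary mutations.

Family membership leaves a harder alternative. Many YkuD proteins are periplasmic L,D-transpeptidases, and losing one could send more tetrapeptide from the wall into recycling. A large rise in the nucleotide tetrapeptide would favour a cytoplasmic block, but pool sizes cannot prove which reaction the protein catalyses.

So use the two days to quantify UDP-MurNAc-tetrapeptide and free tetrapeptide, alongside their tripeptide counterparts, UDP-MurNAc-pentapeptide and the anhydro mono- and disaccharide species. Identify those without standards by mass and fragmentation, and report normalised fold changes for each. The supporting result is marked accumulation of UDP-MurNAc-tetrapeptide, in absolute signal and relative to pentapeptide, across the mutant replicates and reversed by complementation. Unchanged disaccharides would not count against it.

If you see that, incubate purified protein with your tetrapeptide standard, with a catalytic cysteine mutant as control. Tripeptide formation by the intact enzyme alone, in a protein lacking an export signal, would justify the assignment. Without that conversion, report a gene required for normal tetrapeptide recycling and leave its activity unassigned.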